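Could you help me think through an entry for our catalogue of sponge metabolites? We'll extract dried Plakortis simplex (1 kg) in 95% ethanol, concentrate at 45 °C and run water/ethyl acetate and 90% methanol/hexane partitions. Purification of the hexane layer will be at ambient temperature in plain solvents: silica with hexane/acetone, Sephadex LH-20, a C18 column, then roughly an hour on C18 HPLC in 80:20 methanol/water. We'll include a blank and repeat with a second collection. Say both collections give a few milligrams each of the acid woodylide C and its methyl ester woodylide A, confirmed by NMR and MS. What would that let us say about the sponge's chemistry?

You could list both woodylide C and its methyl ester, woodylide A, as constituents of your Plakortis simplex material, each recovered at a few milligrams per kilogram of dried sponge in two collections. NMR and MS would establish their identities, the blank would argue against laboratory contamination, and the repeat would show that the pair is not peculiar to one sample.

Whenever an acid turns up beside its methyl ester, it is natural to ask whether methanol in the workup made the ester. To explain similar amounts of the two, something like half of the acid would have had to react. Esterification of an ordinary carboxylic acid is very slow at room temperature without a strong acid catalyst or an activating reagent, and your procedure supplies neither. The silica column is run in hexane/acetone, so there is no methanol on the most plausible catalytic surface. Sephadex LH-20 and C18 are poor catalysts, and the partition and hour of HPLC use plain aqueous methanol. Those conditions might at most produce traces, far short of the milligrams you would isolate.

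The extraction also favours a natural origin. The bulk solvent exposure and the warm concentration of the crude extract take place in ethanol, so any esterification at that stage would give an ethyl ester. It could not supply the methyl group of woodylide A.

The entry could therefore read: "Woodylides A and C, a polyketide methyl ester and its corresponding free acid, were isolated from ethanol extracts of two collections of P. simplex and identified by NMR and MS." Add the collection sites, dates, voucher numbers and isolated yield of each compound. Their occurrence together is consistent with a shared biosynthetic pathway in the sponge or its associated microbes, with the two forms differing by methylation of the carboxyl group.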